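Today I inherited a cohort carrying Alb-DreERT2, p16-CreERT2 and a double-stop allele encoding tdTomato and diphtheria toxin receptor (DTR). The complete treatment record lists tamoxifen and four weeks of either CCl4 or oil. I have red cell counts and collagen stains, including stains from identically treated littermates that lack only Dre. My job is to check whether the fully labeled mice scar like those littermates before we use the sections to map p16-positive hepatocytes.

These animals never received diphtheria toxin. With weeks of toxin, I would want Alb-DreERT2 plus DTR as my control, because Dre leaves the whole hepatocyte lineage behind one possibly leaky stop, and unintended killing could add fibrosis. Here, any stray receptor had no toxin to admit, so that injury cannot have occurred. The existing littermates suit the question and match the p16 knock-in. I will compare collagen area between genotypes within each treatment, scoring blind and counting each mouse once, and then move on to mapping.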